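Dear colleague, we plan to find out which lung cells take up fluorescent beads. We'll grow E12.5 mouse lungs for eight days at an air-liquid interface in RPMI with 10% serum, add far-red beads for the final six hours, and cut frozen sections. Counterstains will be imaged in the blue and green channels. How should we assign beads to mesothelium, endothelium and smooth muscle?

Bleed-through is the familiar concern, but your channels are well separated.

The harder part is naming cells by labels established in the animal after they have lived outside it. Identity is only inferred from expression, so a cell that stops displaying its label drops out of the count, and one that gains it is misnamed. With textbook markers, you could conclude that mesothelium or vessels take up few beads simply because you couldn't recognise them.

In lungs cultured this way, WT1, ALDH1A2 and KDR depart from their embryonic patterns for unknown reasons. Use EMCN for endothelium and ACTA2 or TAGLN for smooth muscle, which hold up. Check each on several bead-free day-eight explants, alongside E14.5 sections. Don't count on a stainable mesothelial layer, even on top. Unless those controls validate one, report outer beads by position, as "in surface cells", and list mesothelial uptake as not assessable.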